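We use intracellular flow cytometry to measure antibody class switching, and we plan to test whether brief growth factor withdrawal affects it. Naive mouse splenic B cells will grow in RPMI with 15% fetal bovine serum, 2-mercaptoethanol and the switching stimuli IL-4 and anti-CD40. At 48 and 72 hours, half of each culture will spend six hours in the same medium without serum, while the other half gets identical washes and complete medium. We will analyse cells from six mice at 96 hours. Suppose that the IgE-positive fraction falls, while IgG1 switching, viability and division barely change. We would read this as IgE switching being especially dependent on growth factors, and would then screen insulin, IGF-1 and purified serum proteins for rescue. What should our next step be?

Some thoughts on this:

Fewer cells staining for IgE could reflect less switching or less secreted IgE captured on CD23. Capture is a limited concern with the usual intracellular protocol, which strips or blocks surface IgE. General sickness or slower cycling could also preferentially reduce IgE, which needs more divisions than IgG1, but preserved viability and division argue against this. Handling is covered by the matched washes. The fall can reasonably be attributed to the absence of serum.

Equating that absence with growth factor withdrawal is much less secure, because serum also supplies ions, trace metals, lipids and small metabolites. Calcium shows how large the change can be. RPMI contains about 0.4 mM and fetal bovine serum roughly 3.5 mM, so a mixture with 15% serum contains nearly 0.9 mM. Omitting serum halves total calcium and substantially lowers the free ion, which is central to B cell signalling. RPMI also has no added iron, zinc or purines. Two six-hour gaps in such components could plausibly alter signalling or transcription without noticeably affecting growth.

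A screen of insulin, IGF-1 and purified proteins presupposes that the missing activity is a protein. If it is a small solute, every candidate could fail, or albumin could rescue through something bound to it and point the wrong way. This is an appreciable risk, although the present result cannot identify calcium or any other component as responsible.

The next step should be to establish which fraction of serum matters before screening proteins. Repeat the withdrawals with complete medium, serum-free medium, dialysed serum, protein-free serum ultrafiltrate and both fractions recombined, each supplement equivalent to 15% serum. Would those fractions separate every kind of candidate cleanly? Serum also contains steroid and thyroid hormones, which are small but travel partly bound to proteins. They could appear on either side of the membrane, so even rescue by dialysed serum would not establish a protein factor. They also regulate transcription, which makes them reasonable candidates when one isotype changes and growth does not.

No argument from this design picks out the hormone or the direction of its effect. A small amount of experimental data indicates that glucocorticoids in serum, despite being immunosuppressants, promote IgE switching under IL-4 and anti-CD40. Replacing them during short serum gaps generally restores IgE, with little change in IgG1.

The fraction experiment should therefore include serum-free medium containing 100 ng/mL corticosterone during both withdrawals, with a matched solvent control. A nontoxic dose of the receptor antagonist mifepristone in complete medium would check whether serum acts by the same route. Steroid rescue is the probable outcome, and ions or proteins need pursuing only if it fails.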